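A fluorescent version of ATP can brighten when the enzyme holding it changes shape, then dim when its cleaved product escapes. If cleavage and escape are fast, both signals develop at one rate. This is probably why a real shape change can leave no visible trace.

In cell culture, resting cells may survive stress better than dividing ones. Yet stress sends many initially dividing cells into rest, improving that group's survival and narrowing the apparent advantage. In each case, one measurement blends unlike responses and understates the one of interest.

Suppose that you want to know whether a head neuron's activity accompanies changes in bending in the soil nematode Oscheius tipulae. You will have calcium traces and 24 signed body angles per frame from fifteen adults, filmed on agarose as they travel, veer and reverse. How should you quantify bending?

Any overall index would cover several kinds of movement, and would report only what survives their combination. Match the parts:

| Case | Blended readout | Change sought | What obscures it |
|---|---|---|---|
| Enzyme | Fluorescence | Brightening | Probably product loss |
| Culture | Group survival | Poor survival of dividing cells | Cells entering rest |
| Nematode | Total bending | Altered undulation | Possibly contrary turning |

Undulation and turning are inversely related in C. elegans. If that holds here, a total could make a relevant neuron look irrelevant. Cells can be sorted into classes, but both movements coexist in a single frame, so each posture must be divided.

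Run principal component analysis on postures that cover travel and turning. Rebuild each frame from the first two components, called eigenworms, to obtain undulation, and keep the entire residual as turning. For this species, verify that the wave's frequency tracks speed and that the residual rises with path curvature. Sum absolute angles within each mode, exclude reversals and pauses, and average the two amplitudes separately around calcium peaks.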